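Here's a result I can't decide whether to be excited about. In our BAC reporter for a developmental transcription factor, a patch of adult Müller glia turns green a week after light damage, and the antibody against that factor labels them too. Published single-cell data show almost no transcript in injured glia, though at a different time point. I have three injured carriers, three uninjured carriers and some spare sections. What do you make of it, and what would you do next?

I'd be interested, but the two signals may not be independent. Even a BAC described as inserting GFP at the start codon can retain a short stretch of coding sequence, making a fusion that your antibody detects. Sequence the junction from carrier DNA, with primers in the 5′ UTR and GFP, and compare any retained residues with the immunogen. Your missing control is injured non-carrier littermates, so stain three at day seven alongside carriers. Specific staining in their glia would point to the endogenous gene, whereas staining only in carriers would implicate the transgene.

Real induction is also plausible. Single-cell sequencing often misses scarce transcripts, and a small patch or a different time point could easily hide it.

Meanwhile, use spare sections to exclude staining artefacts, since damaged retina autofluoresces and takes up IgG that anti-mouse secondaries can detect. Run unstained and no-primary sections, scan sequentially, and put the factor in far red. You want nuclear signal in cells positive for a Müller marker such as Sox9, with none in the uninjured carriers. If the stain still traces GFP through the cytoplasm in single confocal planes, suspect a fusion. Save a few sections for RNAscope or HCR, using probes against sequence the transgene doesn't express, if any exists.

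If the patch appears in all three injured animals, tracks the photoreceptor loss, and non-carriers show both RNA and protein, get excited and collect days two, four, seven and fourteen, plus the published time point. If only carriers respond, you may still have a useful injury reporter.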